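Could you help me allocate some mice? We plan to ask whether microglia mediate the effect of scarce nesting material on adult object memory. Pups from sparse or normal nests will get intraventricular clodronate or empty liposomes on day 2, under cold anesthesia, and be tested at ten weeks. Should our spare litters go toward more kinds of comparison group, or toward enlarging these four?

Look at what your baseline animals receive: particles that are eaten by the very cells you are studying, plus chilling and a needle. When a control treatment acts on the same system as the insult, the two may together cause harm that neither causes alone. Giving it to both rearing groups doesn't cancel that joint effect.

Here, sparse nesting might impair memory only in pups whose microglia have also met liposomes. Clodronate would remove the cells responding to both, and you would overstate both the harm of poor nesting and the microglial share in it. Larger groups would just make that mistaken estimate more precise.

Empty liposomes can alter microglial shape in two-day-old rats, although the evidence is thin. That they do so in mice, or help create a deficit, is a suspicion that you can test, so spend the litters on more groups. Add saline and uninjected pups under both nesting conditions, making eight groups. Within each treatment and sex, subtract the normal-nest mean from the sparse-nest mean, and compare those differences using interaction contrasts with confidence intervals. Credit microglia with a role in the effect of nesting alone only if the deficit is similar in uninjected, saline and empty-liposome mice, and shrinks with clodronate.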